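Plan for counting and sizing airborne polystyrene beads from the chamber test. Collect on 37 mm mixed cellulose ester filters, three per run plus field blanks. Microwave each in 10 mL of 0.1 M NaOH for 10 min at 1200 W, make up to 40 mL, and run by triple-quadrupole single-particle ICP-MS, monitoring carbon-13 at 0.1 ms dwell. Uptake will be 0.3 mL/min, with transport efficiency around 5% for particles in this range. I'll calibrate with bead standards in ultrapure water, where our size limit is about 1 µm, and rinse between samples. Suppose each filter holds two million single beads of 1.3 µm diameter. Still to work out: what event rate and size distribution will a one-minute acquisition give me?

A bead first lodges in the membrane, then spends ten minutes in hot, dilute alkali. Polystyrene resists hydrolysis, and although it can soften near 100 °C, a sphere in so dilute a suspension should remain a single sphere of essentially the same mass. After dilution there are 50,000 beads per mL, so 0.3 mL/min at 5% efficiency delivers 750 to the plasma each minute.

The bead's surroundings have changed, however. It now travels with the dissolved filter, which is itself rich in carbon. A filter weighing roughly 40 mg, at roughly 30% carbon, gives about 300 mg of carbon per litre. Each 0.1 ms dwell admits about 25 pL of this solution, containing roughly 7 pg of carbon. The bead contains only about 1.1 pg, spread over several dwells. Reaction gas and mass selection cannot distinguish the two sources of carbon-13.

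Subtracting the baseline leaves its noise behind. A 1.3 µm bead has just 2.2 times the mass of one at the clean-water limit, so about a fivefold rise in background would use up that margin under counting statistics. If the clean-water background corresponds to roughly one to a few mg/L, the rise here is around a hundredfold or more. Noise then grows at least tenfold, pushing the size limit to roughly 2 µm or above. Diluting enough to recover the beads would leave only tens of events per minute or fewer.

The acquisition will therefore show a high, noisy baseline with few or no real events, rather than 750 events peaking at 1.3 µm. Any apparent distribution will mostly be noise excursions or occasional aggregates above the threshold. The dissolved carbon should be removed by washing the beads, or collection switched to a substrate that can be extracted without dissolving, with recovery checked using 1.3 µm beads spiked onto blank filters.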